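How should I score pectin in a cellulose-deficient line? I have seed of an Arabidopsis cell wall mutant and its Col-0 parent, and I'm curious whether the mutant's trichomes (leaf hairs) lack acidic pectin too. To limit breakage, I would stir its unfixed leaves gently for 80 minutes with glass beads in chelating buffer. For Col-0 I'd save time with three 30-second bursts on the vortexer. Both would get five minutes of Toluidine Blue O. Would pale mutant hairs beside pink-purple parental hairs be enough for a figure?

No, because you can get that picture from Col-0 alone. Five minutes in this dye turns most vortexed Col-0 trichomes pink-purple and leaves most stirred ones clear or faint. The stirred ones do contain pectin, and both kinds stain after an hour. It remains to be seen whether your mutant has the same lag, but if so, your figure would present a preparation effect as a phenotype.

Start by releasing both genotypes in exactly the same way. Since you want to protect the mutant, stir both for 80 minutes. Then work out the staining time as follows.

1. Split one suspension of each genotype into halves.
2. Combine 20 µL from each half with 20 µL of dye. Aqueous 0.02% (w/v), measured before mixing, is a customary first choice.
3. Leave one half for 5 minutes and its partner for 60, in darkness at room temperature.
4. Using brightfield, classify about 50 trichomes from each half, faint ones included, and compare the pink-purple fractions.

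You could keep five minutes only if both fractions were high and similar in both genotypes. As soon as either genotype needs 60 minutes to reach a high fraction, which you should expect of stirred Col-0, all samples get the longer stain.

If the mutant is largely pale in both halves, go on to 120 minutes and put a fresh portion in Ruthenium Red, an independent pectin stain. This is where vortexed Col-0 is useful, as a control showing that both dyes work. Pink-purple or red in the trichome proper means pectin, while stained debris on its surface does not. If the control colours and the mutant resists both dyes, measure pectin chemically before claiming that it is absent. Otherwise, build your figure from identically stirred samples stained for the same, sufficient time.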